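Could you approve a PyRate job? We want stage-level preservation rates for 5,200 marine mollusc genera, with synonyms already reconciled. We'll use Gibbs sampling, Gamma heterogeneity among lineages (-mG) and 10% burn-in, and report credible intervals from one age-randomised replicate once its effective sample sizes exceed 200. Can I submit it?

Most people would ask about duplicate genus names, but you have dealt with those. I'm more troubled that all your evidence of precision comes from one setup, since consistency under fixed conditions can't show how much those conditions matter. Preferences for slimmer male faces hold across groups rating photographs, yet vanish with 3D models, for unknown reasons. Your fixed condition is the chain and its start, so you could publish narrow intervals that another run would miss on either side.

Don't submit yet. On large datasets, Gibbs with -mG can give steady traces but very different preservation rates between replicates, probably from poor mixing. Take out -mG, which brings Gibbs estimates very close to those of Metropolis-Hastings, and disclose that lineages are assumed to preserve alike. Run ten replicates for at least 10 million iterations, keep your threshold, and compare their rates in every stage before pooling.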